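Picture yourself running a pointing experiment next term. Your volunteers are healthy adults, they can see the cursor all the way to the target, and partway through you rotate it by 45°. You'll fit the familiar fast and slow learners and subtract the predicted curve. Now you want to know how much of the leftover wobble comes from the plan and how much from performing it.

Your software will probably assume the noise never changes size. But the wobble swells as people learn, and you need to ask which kind is swelling.

Think about the next reach. If my plan drifts left, I'm still a bit left next time. If my arm slips left, I correct to the right. So planning noise pushes lag-one autocovariance up, and execution noise pushes it down. Slide a 21-trial window along the residuals, compute variance and autocovariance, and average over everybody. At a sudden onset both go up, making planning the better bet.

So write fast planning variance as s² + κ²(m² + P). You fit s², which both learners share, and the gain κ. The fast learner's mean m and variance P come from the model and schedule, with no peeking at actual reaches. Might the noise follow recent error instead? It might, since both are big early on, so try that too.

If you only wanted learning rates, constant noise would do. You want the noise itself, so let planning noise vary and check it against both curves.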